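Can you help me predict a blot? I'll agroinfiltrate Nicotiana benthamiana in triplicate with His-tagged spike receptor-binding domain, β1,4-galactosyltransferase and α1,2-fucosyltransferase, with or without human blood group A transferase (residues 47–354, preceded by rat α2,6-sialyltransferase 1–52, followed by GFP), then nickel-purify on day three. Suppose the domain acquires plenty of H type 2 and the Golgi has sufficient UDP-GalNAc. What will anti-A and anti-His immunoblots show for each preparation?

With H type 2 and UDP-GalNAc available, the outcome depends on whether the engineered transferase is active and meets its substrate. The foreign anchor or GFP could in principle interfere. However, residues 47–354 retain the catalytic domain, and the rat sialyltransferase segment directs proteins to the plant trans-Golgi, an appropriate location for terminal glycosylation. Golgi transferases commonly tolerate C-terminal GFP. Activity would have to be almost abolished to erase an immunoblot signal, which is unlikely.

Expressing an additional construct could also lower RBD yield, so equal eluate volumes need not contain equal protein. Anti-His will reveal this, and a modest loading difference cannot create A reactivity in the control, whose H antigen lacks the required terminal GalNAc.

Anti-His should therefore show RBD in both preparations at roughly 30–35 kDa, depending on construct boundaries, perhaps as a broad band of glycoforms. Each added GalNAc contributes only about 0.2 kDa, so little or no shift is expected. Anti-A should give a clear band at that position in all three preparations containing A transferase, and essentially none in those without it.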